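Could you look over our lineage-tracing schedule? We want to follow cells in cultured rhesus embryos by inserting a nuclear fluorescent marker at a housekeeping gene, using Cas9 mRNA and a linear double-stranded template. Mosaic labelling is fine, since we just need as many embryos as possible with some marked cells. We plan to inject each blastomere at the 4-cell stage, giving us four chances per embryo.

Move the injection to the two-pronuclear zygote. Four chances help only if success per cell holds up, and in cynomolgus embryos it apparently does not. Unlike in mice, yield drops steeply after one cleavage and again after the next. Then curb competing end joining by co-injecting 100 ng/µl CasRx mRNA with four guides against POLQ transcripts, each at 50 ng/µl. Support for this timing is thin and comes from a related macaque, so treat it as your default, and delay only if later injection wins alongside a zygote group.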